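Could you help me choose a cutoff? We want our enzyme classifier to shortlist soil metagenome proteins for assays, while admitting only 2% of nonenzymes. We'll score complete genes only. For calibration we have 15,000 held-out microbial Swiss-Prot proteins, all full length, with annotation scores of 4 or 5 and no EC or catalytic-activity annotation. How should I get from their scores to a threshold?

Fragments are the usual worry with metagenomes, but you're scoring only complete genes. I'd look instead at a reference group defined by what nobody recorded. Such groups collect unrecorded positives, and a good detector puts many of those in the upper tail, just where thresholds are set.

Enzymes among your 15,000 would push the cutoff too high, costing you good soil candidates.

Even a richly annotated entry can lack both fields and be an enzyme. Expect something like 5–16% to show other signs of catalysis, which is a lot beside a 2% allowance. Before viewing scores, use names, families, Gene Ontology terms and cautions to grade all 15,000 as enzyme, likely enzyme, uncertain or nonenzyme. Reserve the last for a recognised noncatalytic role without catalytic evidence. Compare the fraction flagged in each grade at every candidate cutoff. Then choose your threshold from the rates among supported nonenzymes, calculated both with and without the uncertain group, since the supported cases may be easier.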